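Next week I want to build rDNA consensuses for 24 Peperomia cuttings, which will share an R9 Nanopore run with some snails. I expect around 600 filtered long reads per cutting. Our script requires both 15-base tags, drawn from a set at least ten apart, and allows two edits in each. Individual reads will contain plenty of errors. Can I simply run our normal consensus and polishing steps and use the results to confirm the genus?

I should run the normal consensus and polishing steps and let them deal with the read errors.

The time to distrust that approach is when tag matching has been loosened to gain depth. With reads and tags like these, allowing four edits mixes specimens, and mean error in the plant consensuses can rise to about 2%. Having two well-separated tags would not protect me at that setting.

Our script, though, already requires both tags within two edits. Under matching that strict, consensus calling does outvote most ordinary sequencing errors, and I can expect something near 0.2% to remain. That is ample accuracy for confirming a genus, and sharing the flow cell with snails gives me no reason to change course.

I also have no shortage of reads to fix. Six hundred per cutting is far above the minimum of 30 and comfortably beyond the planning target of 100. I will leave the script as it is, build one consensus per cutting, and go on to the identifications.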